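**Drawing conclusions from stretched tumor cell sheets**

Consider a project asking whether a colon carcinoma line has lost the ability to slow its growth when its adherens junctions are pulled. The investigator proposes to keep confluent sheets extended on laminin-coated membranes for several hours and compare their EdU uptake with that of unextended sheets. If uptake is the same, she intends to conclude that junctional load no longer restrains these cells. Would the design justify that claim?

The essential step is to add extended and unextended sheets in which focal adhesion kinase (FAK) is inhibited before and throughout loading. Her present design measures only a net effect and cannot justify the claim. Confluent A431 carcinoma cells on collagen also seem indifferent to stretch, yet under FAK inhibition they respond with a junction-dependent loss of proliferation. Stretch activates FAK, which promotes growth and probably cancels the restraint. The observation differs among laboratories, and in a colon line it is a possibility to check by running vehicle and inhibitor pairs together.

The A431 schedule offers a starting point. Cells receive 10 µM PF-573228 from two hours before an eight-hour, 20% uniaxial stretch, with 10 µM EdU during the final two hours. The sheets must remain attached, the controls must still incorporate label, and the drug must block the stretch-induced rise in FAK Tyr925 phosphorylation.

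Each extended sheet's labeled fraction is divided by its matched control's. A smaller quotient under inhibitor is consistent with masking and warrants a second method of FAK blockade. The investigator should then compare α-catenin and control knockdowns, extended and unextended, under that inhibition, and base her claim on this fuller design.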